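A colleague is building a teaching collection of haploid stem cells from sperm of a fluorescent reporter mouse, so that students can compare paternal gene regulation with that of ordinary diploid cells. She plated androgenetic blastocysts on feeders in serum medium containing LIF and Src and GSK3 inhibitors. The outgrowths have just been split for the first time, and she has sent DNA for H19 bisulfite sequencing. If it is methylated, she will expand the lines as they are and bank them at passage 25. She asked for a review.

The usual practice is to keep whichever medium established a line and certify it once, but here the imprints can decay after certification. In serum, H19 and IG-DMR methylation slips over successive passages despite Src inhibition. Her bank could therefore lack the paternal pattern it is meant to demonstrate.

Her opening was sound. DMEM with 15% fetal bovine serum and the standard supplements supports outgrowths that would not survive passaging after a serum-free start. She should now end that phase, no later than passage two, and grow the cells from then on in equal volumes of DMEM/F12 and Neurobasal with N2, B27, 2 mM GlutaMAX and penicillin/streptomycin. The 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF must continue without a gap, as must the fibroblast feeders. She should also sort periodically for haploidy.

I would add the IG-DMR to her assay and repeat both measurements on thawed bank vials. Experience is limited to a few C57BL/6 and hybrid lines, so her reporter strain needs that confirmation.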